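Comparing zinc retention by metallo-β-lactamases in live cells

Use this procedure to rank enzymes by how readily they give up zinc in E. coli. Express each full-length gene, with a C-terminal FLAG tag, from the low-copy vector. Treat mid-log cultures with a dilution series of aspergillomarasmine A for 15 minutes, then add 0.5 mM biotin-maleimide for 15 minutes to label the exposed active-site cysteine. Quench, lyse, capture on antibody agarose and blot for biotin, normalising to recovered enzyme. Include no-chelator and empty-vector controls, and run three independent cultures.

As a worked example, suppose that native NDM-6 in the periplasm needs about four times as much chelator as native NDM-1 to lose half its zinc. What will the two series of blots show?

In the zinc-loaded enzyme, the active-site cysteine is a metal ligand and reacts poorly with maleimide. As aspergillomarasmine A depletes zinc, the thiol becomes available, so biotin signal per unit of recovered enzyme rises with the fraction that has lost metal. The cysteine at the start of the mature protein carries the lipid anchor and does not contribute.

The blots report on tagged proteins, so it is reasonable to ask whether the acidic FLAG peptide could make them behave differently from the native ones. Export and lipidation are directed by the N-terminal signal peptide, which is intact, and the C-terminus lies on the protein surface away from the zinc site, where a short, flexible extension is unlikely to disturb folding. A few exposed carboxylates also bind zinc far too weakly to compete with either the active site or the chelator. To distort the comparison, the tag would have to affect one variant much more than the other. These enzymes differ by a single substitution, A233V, and carry the same tag in the same place, so any small effect should be shared. Modest differences in expression or recovery are handled by the normalisation. The native difference should therefore carry over.

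Both series will show little biotin signal without chelator, followed by a band at roughly 27 kDa that strengthens towards a plateau as the dose rises. The empty-vector lanes will lack this band. At intermediate doses, NDM-1 will be more heavily labelled than NDM-6, and the two will converge once both are stripped of zinc. **The NDM-6 curve will be shifted to about fourfold higher chelator concentration, reaching half-maximal labelling about two lanes later in a twofold dilution series, which ranks NDM-6 as the better retainer of zinc.**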